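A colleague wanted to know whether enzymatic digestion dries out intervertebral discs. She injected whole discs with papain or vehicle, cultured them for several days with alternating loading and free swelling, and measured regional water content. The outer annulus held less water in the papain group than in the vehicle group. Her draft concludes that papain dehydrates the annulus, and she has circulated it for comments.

Comparing treatment with vehicle is the standard approach, but it cannot show which group moved. Control outer annulus can swell in culture, probably because the surrounding muscle and ligament are gone. Treated tissue may then look dehydrated at its native water content. The essential repair is a fresh reference from the same animals.

1. Run a fresh-versus-vehicle pilot to check for swelling and choose a sample size. The evidence is limited, findings vary between labs, and confinement, continuous loading or different osmolarity may change the effect.
2. Randomize each animal's discs to day 0, vehicle and papain. Standardize washing, sample day 0 on dissection day, and choose a margin for declaring a match.
3. Harvest cultured discs at the same point in the loading cycle.
4. Take about 50 mg each of outer annulus, inner annulus and nucleus. Weigh them separately at once, lyophilize to constant mass, and calculate water (%) = 100 × (wet − dry)/wet. This counts bound and free water together.
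5. Estimate vehicle minus day 0, papain minus day 0 and papain minus vehicle for each region. Account for animal and adjust the confidence intervals for multiple comparisons.
6. Confirm digestion by measuring glycosaminoglycan in dried tissue and medium. Hydration can barely move despite heavy matrix loss, and an outer annulus gap need not reflect local digestion.

The conclusion then depends on day 0. If papain tissue lies below it, dehydration is supported. If vehicle lies above it and the papain minus day 0 interval fits within the margin, she should write that treated tissue lacked the swelling seen in culture, which does not establish protection. If vehicle lies above and papain below, she should report both contributions.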